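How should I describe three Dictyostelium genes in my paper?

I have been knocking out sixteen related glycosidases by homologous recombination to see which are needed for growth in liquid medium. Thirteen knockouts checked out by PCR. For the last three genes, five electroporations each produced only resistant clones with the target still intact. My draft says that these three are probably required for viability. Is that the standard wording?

Many people repeat a knockout several times and then declare the gene probably essential, but a construct that targets poorly will do so on every attempt. In a redundant family, such failures can easily outnumber lethal deletions.

Write "Undetermined (no targeted clones recovered)" instead.

To see why, find your failure rate f on genes already known to be dispensable, and compare 16f with your three failures. With an essential fraction p, and essential genes always failing, the chance that a failure reflects essentiality is p / [p + (1 − p)f]. Illustrative values of p = 0.05 and f = 0.15 give about a quarter.

To settle it, check dictyBase and the literature for verified nulls. Predictions and knockdowns are weaker evidence. Otherwise, inactivate each gene conditionally, verify the loss, and follow growth beside untreated controls for several generations. Arrest, ideally in independent clones, supports "Essential". Continued proliferation, even if slow, means dispensable in your medium. If you cannot do those experiments, publish the three as undetermined and count none as essential.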